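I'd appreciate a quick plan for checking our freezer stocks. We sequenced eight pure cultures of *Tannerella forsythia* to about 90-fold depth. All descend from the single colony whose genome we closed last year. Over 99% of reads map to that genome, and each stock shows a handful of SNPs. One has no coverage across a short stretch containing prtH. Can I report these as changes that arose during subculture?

Yes. A missing prtH raises doubts about identity in communities such as ancient calculus, where *Candidatus* Tannerella abscondita maps to *T. forsythia* and imitates a less virulent ancestor. Such samples need assembly and average nucleotide identity before a reference is chosen. Your cultures are pure descendants of the reference colony, so their species is already settled.

Call variants against your closed genome with the usual depth and quality filters. Confirm the deletion through reads spanning its junction or PCR from the flanks, and replace that stock from an earlier vial.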